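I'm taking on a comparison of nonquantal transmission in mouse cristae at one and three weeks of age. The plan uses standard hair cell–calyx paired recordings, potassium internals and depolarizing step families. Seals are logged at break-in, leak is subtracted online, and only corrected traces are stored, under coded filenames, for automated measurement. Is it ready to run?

Scoring bias doesn't trouble me, since the files are coded and measured automatically. What does is checking a connection once, then discarding the signal that would reveal its failure. A detached electrode can keep exciting a neighbouring membrane, and the processed data may look normal.

Here an unsealed hair cell pipette would probably drive K+ onto the calyx with each positive command. I'd get graded, time-locked currents, complete with fast and slow parts. If seals are more fragile at one age, I could call that development.

The plan needs changing first. I'll store raw currents and add ±10 mV hair cell steps around −100 mV to each block. Sweeps will count only while that electrode shows membrane capacitance, nonlinear activation and tails. I'll also add a +10 mV calyx step, treating a time constant within about 10% of the evoked one, or symmetric evoked on/off jumps, as evidence of artifact. Failed sweeps come out before the ages are decoded.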